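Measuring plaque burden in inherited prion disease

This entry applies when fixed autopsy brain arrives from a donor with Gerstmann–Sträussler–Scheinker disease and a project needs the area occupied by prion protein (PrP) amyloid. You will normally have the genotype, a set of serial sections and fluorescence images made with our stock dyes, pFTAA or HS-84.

A quick threshold could report amyloid-β (Aβ) as PrP. In F198S cerebellum, even without tau, both dyes can miss cores and illuminate rims that are probably Aβ.

1. Locate cores with thioflavin S and mid-region PrP immunostaining, because dye-negative cores may still be amyloid.
2. Test your dye against those cores beside a positive control, because evidence is limited and variants differ. For F198S, default to thioflavin S.
3. Immunostain for Aβ and exclude positive rims, because thioflavin binds them too.
4. Report 100 × confirmed core area / sampled tissue area.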